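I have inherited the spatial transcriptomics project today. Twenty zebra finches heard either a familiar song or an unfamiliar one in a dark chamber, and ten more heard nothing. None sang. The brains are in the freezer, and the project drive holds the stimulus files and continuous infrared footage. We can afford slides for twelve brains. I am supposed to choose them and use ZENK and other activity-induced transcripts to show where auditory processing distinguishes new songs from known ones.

These transcripts accumulate wherever neurons were recently active, whether the bird was hearing or doing something. Playback can make half or more of zebra finches hop in the dark, and hopping induces ZENK around the song nuclei. If the unfamiliar song provokes more hopping, I will get a convincing novelty map in movement areas. Picking brains at random would preserve that bias.

So the footage must choose the brains. I will have coded, muted clips scored for hops, steps and wing movements, covering each session and the hour before. Lacking a validated threshold, I will fix one from resting controls, then draw four awake birds below it from each condition.

Will I have enough? Retaining four takes about 4/p birds, where p is the qualifying fraction. Ten per song suffices only if p reaches 0.4, and expected losses are too uncertain to assume that. If I fall short, I will run more birds.

I will report exclusions, since I may be favoring unresponsive individuals, and stain the movers separately. Anterior striatal induction in a selected bird will send me back to its video.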